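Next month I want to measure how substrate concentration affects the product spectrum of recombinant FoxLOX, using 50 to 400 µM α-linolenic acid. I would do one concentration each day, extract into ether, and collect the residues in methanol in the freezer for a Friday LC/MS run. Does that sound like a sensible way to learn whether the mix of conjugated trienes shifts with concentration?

Your design ties substrate concentration to time spent in methanol. That matters because FoxLOX extracts from this substrate carry two 9-methoxy-16-hydroxy trienes, in equal proportions, after methanol handling. They are probably solvent artifacts, and any buildup during the week could look like a concentration effect.

Run a pilot at 360 µM the week before. As soon as the ether extract is ready, make three aliquots. Measure one on the spot by LC/MS, keeping methanol out of every step, including the eluent. Take up the others in methanol and dry acetonitrile, respectively, and put them in the same freezer. Inject each after about five minutes and again on day four. The signal to follow is a pair of peaks at m/z 323, calculated for the deprotonated free acids.

Should the pair emerge only in the methanol aliquot, remove methanol from your storage plan. Should it emerge by five minutes, remove it from sample preparation as well. Prompt analysis is the first remedy to try, so in either case run all concentrations on one day and inject each extract as it is ready.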